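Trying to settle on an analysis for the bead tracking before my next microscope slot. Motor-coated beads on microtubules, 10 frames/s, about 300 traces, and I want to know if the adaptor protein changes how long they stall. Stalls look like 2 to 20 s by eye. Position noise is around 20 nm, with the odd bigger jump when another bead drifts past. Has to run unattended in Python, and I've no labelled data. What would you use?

I'd use a two-state hidden Markov model, moving and stalled, with outlier-tolerant emissions. It needs no labels and estimates stall durations without a hand-picked speed cutoff.

1. Project positions onto the microtubule axis and take displacements over non-overlapping 0.5 s intervals. Noise is then about 55 nm/s, which works well for runs above roughly 200 nm/s.
2. Fix the stalled mean at zero and use Student's t emissions with about four degrees of freedom, since with Gaussians a single jump can force a switch and split a stall. In hmmlearn this needs a custom emission class. A five-frame median filter on positions followed by GaussianHMM is quicker, but only removes jumps lasting a frame or two.
3. Fit both conditions together from several starting values, decode with Viterbi, and keep stalls of at least 1.5 s. If the adaptor changes run speed, give each condition its own moving distribution.
4. Compare durations with survival curves, censoring stalls still going when the track ends and dropping those already under way at the start. Bootstrap by independent preparation, or by bead if you have only one.

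Before running unattended, test on simulated traces and inspect twenty real overlays, especially for long stalls split in two. If they split, try sharing one variance between states and fixing a low switching probability. That setting affects durations, so vary it and check that 2 s stalls and any adaptor effect survive. For slower motors, piecewise linear change-point fitting on position, using PELT in ruptures, is better.

At the microscope, include a few stuck beads to measure drift and noise.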